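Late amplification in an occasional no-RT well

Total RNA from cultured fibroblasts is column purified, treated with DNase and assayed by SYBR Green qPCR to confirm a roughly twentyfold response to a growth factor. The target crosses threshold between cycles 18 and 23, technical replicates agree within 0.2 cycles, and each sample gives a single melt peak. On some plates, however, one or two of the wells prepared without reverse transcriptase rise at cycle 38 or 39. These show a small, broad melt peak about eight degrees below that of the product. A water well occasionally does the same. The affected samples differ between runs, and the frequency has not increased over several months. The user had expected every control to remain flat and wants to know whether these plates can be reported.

Yes, these plates can be reported. A sporadic signal at cycle 38 or 39 with a broad, low melt peak, also seen in water, is typical of primer dimer. SYBR Green detects any double-stranded DNA, so controls in a sound assay do not always stay flat. Genomic DNA or amplicon carryover would normally melt at or above the product's temperature.

The signal is also at least 15 cycles later than the weakest sample. Even if it were real template, it would contribute roughly one part in 30,000, which cannot affect a twentyfold response.

Nothing needs repeating, and there is no reason to redesign the primers or add more DNase. For the record and future runs:

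- Keep the control Cq values and melt curves with the data.
- State in the methods that occasional no-RT and water controls gave a low-melting product at Cq 38 or later, consistent with primer dimer.
- Adopt a written acceptance rule, such as requiring controls to be negative or at least ten cycles later than the weakest sample.

It would only be worth investigating if controls began to show the product's melt peak or came up steadily earlier or more often. In that case, fresh water and primer aliquots would be the first step, or repeat DNase treatment if only the no-RT wells were affected.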